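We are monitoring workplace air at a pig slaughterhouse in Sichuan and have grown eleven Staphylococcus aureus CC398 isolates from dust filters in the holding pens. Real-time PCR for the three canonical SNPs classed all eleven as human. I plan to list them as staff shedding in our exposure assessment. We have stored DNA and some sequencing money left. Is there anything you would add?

Sequence them before attributing them to staff. China has an animal-adapted CC398 clade that also types as human, so your PCR has only ruled out the classic livestock lineage. Build a recombination-masked core-genome tree with international references and Chinese animal and human isolates, including methicillin-susceptible ones. Call your isolates regional livestock if they group firmly with the animal genomes and lack a complete immune evasion cluster (scn, chp, sak). Seek tet(L) as corroboration, since screening for tet(M) alone can miss them. Leave ambiguous placements unassigned.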